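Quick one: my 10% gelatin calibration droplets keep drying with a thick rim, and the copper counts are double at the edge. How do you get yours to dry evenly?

Try drying them hot and covered. The rim is the coffee-ring effect, in which liquid flows towards the faster-drying edge and carries copper with it, and oven drying usually gives a much more even distribution than drying on the bench.

1. Dissolve the gelatin at about 55 °C, add the copper and mix thoroughly without making bubbles. Keep the acid from the stock low and equal across standards.
2. Pipette 10 to 20 µL with a warm tip onto a clean, level, prewarmed slide.
3. Cover with a glass Petri dish, dry at about 95 to 100 °C for an hour, and let it cool covered.
4. Ablate a line across the whole diameter, right through to the glass. Aim for a central plateau flat to within about 10%, and calibrate on that.

If the rim persists, make small weighed droplets, around 0.5 to 1 mg, ablate each completely and plot total counts against copper mass. Unevenness then doesn't matter. This also rescues your current droplets if you know the amount dispensed, whereas using only their centres could bias the calibration.

When you need standards matched to tissue thickness, freeze the spiked gelatin as a block and cryosection it at the same setting. Whichever route you take, include an unspiked blank, since gelatin contains some copper.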